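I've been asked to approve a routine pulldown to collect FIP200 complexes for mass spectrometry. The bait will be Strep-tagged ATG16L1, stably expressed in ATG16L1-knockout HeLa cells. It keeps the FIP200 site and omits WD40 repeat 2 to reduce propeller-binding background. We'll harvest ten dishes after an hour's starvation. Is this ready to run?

Competition from endogenous ATG16L1 is no concern in a knockout.

What bothers me is assuming that a retained site stays usable after a cut elsewhere. Surrounding sequence can mask it. In talin, deleting one binding domain can actually increase partner recovery, possibly by exposing others. My cut could work in reverse, leaving a fractured propeller that interferes and costs us the very complexes we want.

So, not yet. Deleting repeat 2 can eliminate FIP200 binding and LC3 lipidation, whereas removing the whole domain merely weakens them. Even that can delay induction by hours and suppress basal turnover. Since labs' findings differ, I'll first blot small pulldowns of full-length, repeat-deleted and domain-deleted baits for FIP200, at matched expression, after 0, 1 and 6 hours of starvation. I'll scale up only a bait that recovers it.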